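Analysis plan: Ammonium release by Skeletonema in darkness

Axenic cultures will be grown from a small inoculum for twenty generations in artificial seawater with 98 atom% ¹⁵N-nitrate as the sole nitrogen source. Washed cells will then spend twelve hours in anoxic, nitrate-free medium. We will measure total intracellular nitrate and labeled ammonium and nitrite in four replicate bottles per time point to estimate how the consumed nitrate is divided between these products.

Tracer enrichment misrepresents a nitrate store when briefly loaded cells retain older, unlabeled nitrate. Labeled products must then be divided by the store's measured starting ¹⁵N fraction. Our cells will have built their entire store from tracer, with twenty generations diluting the inoculum's nitrogen about a millionfold, so that problem does not arise.

We will therefore use the medium's enrichment as usual: yield = increase in product excess ¹⁵N / (0.98 × decrease in intracellular nitrate). We will report means with confidence intervals and investigate any significant remainder as possible leakage, assimilation, or another product.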